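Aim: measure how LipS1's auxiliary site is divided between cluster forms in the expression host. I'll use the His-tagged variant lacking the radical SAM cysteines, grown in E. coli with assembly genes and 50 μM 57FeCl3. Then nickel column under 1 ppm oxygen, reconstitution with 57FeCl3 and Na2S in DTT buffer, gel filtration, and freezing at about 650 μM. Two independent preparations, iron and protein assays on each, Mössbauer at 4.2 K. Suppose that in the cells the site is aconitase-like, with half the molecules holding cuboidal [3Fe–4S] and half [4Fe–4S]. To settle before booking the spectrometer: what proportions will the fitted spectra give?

Let's follow the clusters from the cell to the sample cup. Mössbauer area counts iron, so if we preserved the 50:50 mixture, we would see about 43% [3Fe–4S] and 57% [4Fe–4S].

Could reconstitution build something the cells never made? We might get some adventitious iron sulfide, but a new cluster type dominating an already occupied site is unlikely. The larger risk is conversion between our two native forms. DTT reduces ferric iron to ferrous, and an aconitase-like [3Fe–4S] cluster readily takes up Fe²⁺ at its vacant corner under reducing conditions. We are essentially following the recipe for activating aconitase, so we should expect extensive conversion. Anaerobic gel filtration might remove a little labile iron, but won't restore the original ratio, and both preparations could agree perfectly.

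We should therefore expect nearly all [4Fe–4S]²⁺, roughly 90% or more of the cluster iron, with little or no [3Fe–4S]. The main doublet should have an isomer shift near 0.45 mm/s, possibly with a distinct unique-iron component. To measure the cellular split, we should freeze anaerobically purified protein without reconstitution, since it is already labelled, and check it against whole-cell Mössbauer and EPR with an empty-vector control, because purification can also alter the ratio.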